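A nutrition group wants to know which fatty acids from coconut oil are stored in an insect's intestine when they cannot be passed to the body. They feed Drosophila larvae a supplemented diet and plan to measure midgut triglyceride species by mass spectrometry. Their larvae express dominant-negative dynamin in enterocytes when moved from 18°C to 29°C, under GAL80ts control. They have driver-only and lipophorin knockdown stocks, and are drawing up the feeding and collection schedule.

The usual approach is to induce for a full day so that plenty of lipid collects. Its flaw is that retention after dynamin inhibition is temporary, and a day is long enough to lose it.

Start with what the extract contains. The stored pool, L, changes as

dL/dt = uptake + synthesis − export − consumption.

Export appears to require endocytosis of lipid transfer particle, so it drops soon after induction. While inflow continues, L rises. Droplets increase within 3 hours and fill most of the posterior midgut by about 6.

Longer induction adds lipid only while inflow exceeds the remaining outflow. Dynamin also supports some delivery to the plasma membrane, so uptake may decline later. If inflow drops below outflow, L falls even with export still blocked. This explanation is untested, but droplets are strongly reduced by 24 hours. The harvest must therefore come early, which leads to these steps.

1. On the coconut diet, stain guts with Nile red after 0, 3, 6, 9, 12 and 24 hours at 29°C, alongside equally warmed driver-only larvae. The expected timings come from qualitative images of second instars, and added oil could shift them.
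2. Take the first time at which loading resembles lipophorin knockdown. Use 6 hours if no pilot is possible.
3. Grow larvae almost to the collection stage at 18°C, then move them to prewarmed food. Offset the transfers to match the dissection order.
4. Measure total triglyceride in spare guts to set the amount of internal standard, since images give no fold change.
5. Divide each triglyceride species by the sample's polar lipid and compare it with controls.
6. Stain siblings to confirm loading. If droplets are scarce, inspect earlier times.

Lipophorin depletion gives sustained retention and needs no such short window. Because it lasts longer, compare species proportions between the two blocks as well as totals.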